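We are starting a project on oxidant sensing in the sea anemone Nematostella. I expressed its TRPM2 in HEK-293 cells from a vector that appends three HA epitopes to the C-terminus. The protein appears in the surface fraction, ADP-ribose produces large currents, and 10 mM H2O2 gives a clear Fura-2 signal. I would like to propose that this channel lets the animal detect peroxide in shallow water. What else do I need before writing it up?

First establish whether the native channel responds to peroxide, because your tag can create that signal. Wild-type anemone TRPM2 lacks an H2O2 response, but gains one with a C-terminal triple HA. ADP-ribose currents are preserved, so neither your recordings nor your surface band validates the construct.

The same tag has the opposite effect on human TRPM2. That channel still gets to the surface, yet its H2O2 response all but vanishes and its ADP-ribose currents fall steeply. A single HA followed directly by a stop largely rescues it. Both effects probably involve the C-terminal NUDT9H domain. The human channel needs this domain to gate, whereas the anemone channel gates without it and appears to use it to degrade ADP-ribose.

I would proceed as follows.

1. Use mutagenesis to put a stop codon immediately after your first HA repeat.
2. Sequence the clone, confirming that the first repeat is in frame and that the other two lie beyond the stop.
3. Prepare an untagged version with its native stop. Transfect it alongside the single and triple versions, and include a mock transfection.
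4. Repeat the Fura-2 experiment with 10 mM H2O2 in all four groups, looking for gained as well as lost responses.
5. Record at moderate and high ADP-ribose, such as 0.2 and 0.6 mM, with identical pipette calcium. Divide peak current by capacitance for each cell.
6. Check that you can detect the single epitope after biotinylation. If it is faint, load more protein or optimize the blot instead of restoring repeats.

Expect shortening to reduce the peroxide signal, though it may not remove it. A flexible linker is an untested fix. Base your biological claim on the untagged channel. If it responds to ADP-ribose but resembles mock cells under H2O2, your original signal came from the tag.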